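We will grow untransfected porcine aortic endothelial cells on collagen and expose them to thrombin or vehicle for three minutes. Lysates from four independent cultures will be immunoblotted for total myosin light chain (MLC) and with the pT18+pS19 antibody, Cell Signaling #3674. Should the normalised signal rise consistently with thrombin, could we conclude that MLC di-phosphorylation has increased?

Review: The claim rests on one identifier, so I asked whether it is being used outside the conditions where it proved selective. If so, unfamiliar species could inflate the count. That happens with this antibody on blots of the S19A mutant, where protein phosphorylated only at T18 gives a band, though T18A and T18A/S19A give none.

Your cells, however, are untransfected. In native lysates of these cells, the antibody recognises only the di-phosphorylated band, so its specificity is established for your material and your assay. Run the blots as proposed, normalise to total MLC, and report a reproducible rise as increased di-phosphorylation.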